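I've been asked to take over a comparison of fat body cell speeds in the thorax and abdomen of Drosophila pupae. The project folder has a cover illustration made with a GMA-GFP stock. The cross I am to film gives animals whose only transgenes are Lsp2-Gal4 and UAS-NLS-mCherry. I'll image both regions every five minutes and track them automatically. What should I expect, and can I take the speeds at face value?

An actin reporter can change the speed of cells that express it, even when they look well labelled. GMA-GFP can do this in pupal fat body, so I would worry if I were tracking that stock. My pupae carry only a nuclear label, though, and the cover picture contributes no measurements. I have no actin reporter to validate.

I expect abdominal cells to be slower than thoracic ones. I'll clean up faulty tracks, average each region within each pupa, and report the speeds as usual with their frame interval.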